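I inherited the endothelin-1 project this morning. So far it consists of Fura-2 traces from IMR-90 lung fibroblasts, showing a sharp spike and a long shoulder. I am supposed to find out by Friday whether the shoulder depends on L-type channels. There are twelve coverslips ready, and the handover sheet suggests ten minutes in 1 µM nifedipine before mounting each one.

I need evidence of voltage-gated entry first, so I'll try 50 mM KCl, replacing equimolar NaCl, then endothelin. A response to endothelin alone would make L-type involvement doubtful.

Pretreating off the microscope worries me. Nifedipine can itself push up lung fibroblast calcium, and a shifted baseline or spent stores would resemble inhibition. That effect is thinly documented, so I'll look for myself, capturing two minutes before the drug and all ten in it, alongside vehicle runs. If nothing moves, endothelin follows. If calcium rises, I need an unrelated blocker, vetted the same way.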